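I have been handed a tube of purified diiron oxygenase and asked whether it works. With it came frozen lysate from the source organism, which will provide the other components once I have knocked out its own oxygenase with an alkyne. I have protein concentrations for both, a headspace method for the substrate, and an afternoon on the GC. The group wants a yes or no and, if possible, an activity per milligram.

My instinct is to load it heavily for a clear answer, but that could give me a false no. The lysate holds a fixed supply of partners, and excess oxygenase can lower the total rate, probably by spreading them over incomplete complexes.

So the lysate sets my dose. With 3.3 mg of lysate protein in each 1 mL assay, one tenth is 0.33 mg. I will run about 0.08, 0.17, 0.33 and 0.66 mg. As little as 2.5 times my starting dose might fail, and the ratio is too thinly supported to trust without titrating.

I must clear the alkyne before adding enzyme. My controls will be buffer, inhibited lysate, mock-treated lysate, and mock-treated lysate with the top dose, which will show whether my sample suppresses working enzyme.

I will report (rescued rate − inhibited rate) / mg added from the proportional range, labelled as apparent. Before saying no, I will go lower or supply equimolar ferredoxin and coupling protein, then examine iron content and the small subunit.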